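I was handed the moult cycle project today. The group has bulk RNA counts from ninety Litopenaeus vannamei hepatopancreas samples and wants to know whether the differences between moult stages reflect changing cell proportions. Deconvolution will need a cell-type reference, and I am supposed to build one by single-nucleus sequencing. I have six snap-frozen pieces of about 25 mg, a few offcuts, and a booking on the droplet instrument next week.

Working backwards, the proportions depend on the reference, and the reference depends on nuclei that still hold their own RNA. If they break, leaked transcripts will spread across droplets and blur my signatures.

My habit would be to chop for up to ten minutes in salt-Tris with 0.03% Tween-20. But what would the Tween be doing? Frozen hepatopancreas gives up its nuclei as it thaws in buffer. The detergent would meet bare nuclei and could wreck them, and I cannot expect RNase or protease inhibitors to stop that. So I will leave it out, with no lysis incubation either.

I need a stock of 146 mM NaCl, 10 mM Tris-HCl at pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂. My mincing buffer will be 2 mL stock, 20 µL of 2% BSA and 1.86 mL nuclease-free water. My wash will be half-strength stock with 40 U/mL RNase inhibitor.

I will drop each piece from dry ice into 1 mL of mincing buffer on ice and cut it with spring scissors for one minute. Then I will pipette for 30 seconds with a P1000 and 30 seconds with a P200. To keep debris out of the chip, I will strain at 40 µm and then 20 µm, rinsing the well and both meshes with another 1 mL of mincing buffer. After adding 3 mL of wash, I will spin at 500 g for five minutes at 4°C. At 20 µL per milligram, each pellet gets 500 µL of wash.

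The evidence is only qualitative and these settings are not proven optima, so I will stain an offcut preparation first. I want smooth, free nuclei against a clean background. Blebs mean I should ease off, and swelling means I should compare full-strength salts. If the count is low, I will cut more only if I can see nuclei still trapped in tissue.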